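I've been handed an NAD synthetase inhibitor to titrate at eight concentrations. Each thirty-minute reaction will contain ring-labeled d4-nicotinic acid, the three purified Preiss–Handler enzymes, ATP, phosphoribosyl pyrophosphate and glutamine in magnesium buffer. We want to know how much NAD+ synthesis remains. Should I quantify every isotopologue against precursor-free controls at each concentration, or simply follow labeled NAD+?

Blocking a pathway and then watching only tagged product gives me pause. Any detour that drops the tag would make the block look more complete than it is. In synthetase-deficient mouse intestine, nicotinic acid raises unlabeled NAD+, probably through BST1 exchanging the base of its riboside for nicotinamide.

That detour needs an exchange enzyme and a supply of unlabeled base, though, and my tubes contain neither. Every new NAD+ molecule has to get its pyridine ring from the tracer, so the larger design would add only work.

I'll follow labeled NAD+, at M+4 since nothing here drives redox cycling, and express each yield relative to the uninhibited reaction.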